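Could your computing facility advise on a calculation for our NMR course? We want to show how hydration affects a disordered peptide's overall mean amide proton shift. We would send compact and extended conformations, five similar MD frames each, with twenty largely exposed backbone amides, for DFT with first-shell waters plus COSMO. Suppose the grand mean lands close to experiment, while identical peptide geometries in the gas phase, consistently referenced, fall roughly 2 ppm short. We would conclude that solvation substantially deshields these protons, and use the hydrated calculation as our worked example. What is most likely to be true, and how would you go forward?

The direction and size look physically sensible. An exposed amide proton donates a hydrogen bond to water, which deshields it, and removing that partner can readily lower its shift by around 2 ppm. A continuum alone captures this poorly, so including the first shell is appropriate.

Could the added waters produce the difference artificially? They bring basis functions that the peptide can borrow, but with a reasonable shielding basis that effect should be far smaller than 2 ppm. They also push the COSMO boundary outwards and leave their own outer faces without explicit partners, though the continuum partly compensates and you are not reporting the water protons. A referencing error could improve agreement with experiment by luck, but a common reference cancels from the hydrated minus gas difference. Identical peptide geometries likewise rule out collapse in vacuum as the cause.

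The MD force field sets the bond lengths and hydrogen bond distances, to which these shifts are sensitive, so close agreement may include some cancellation with DFT error. That could change the magnitude by tenths of a ppm without threatening a substantial effect. Five similar frames are also too few to converge individual residues or establish a difference between compact and extended forms, though reports differ on how far scatter from explicit waters obscures such differences. Your target, however, is a grand mean over twenty largely exposed amides in each frame, which averages many local water arrangements. Internal hydrogen bonds could reduce the hydration response at a few sites, but that exposure limits their influence.

Most likely, then, your interpretation is right, and I would be quite confident that solvation substantially deshields these protons. Go ahead with the hydrated calculation as the worked example, showing the gas phase, hydrated and experimental means side by side. Present the roughly 2 ppm as an approximate average hydration effect, without treating the agreement as evidence for which conformations the peptide occupies.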